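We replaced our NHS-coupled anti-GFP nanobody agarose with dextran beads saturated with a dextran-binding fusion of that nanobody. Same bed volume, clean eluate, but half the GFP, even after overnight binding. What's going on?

My best bet is that the dextran beads hold less accessible nanobody. Capacity is ligand density multiplied by targets bound per ligand. Orientation helps each nanobody work, but a dextran-binding fusion can saturate the beads at so low a density that ordinary NHS coupling still captures more per ml. The anchor and linker probably take up extra room. Also, agarose has large pores that let proteins use the whole bead, whereas tightly cross-linked dextran, such as Sephadex G-25 or G-50, confines a fusion like yours largely to the surface. Saturation only means that the reachable sites are full, and the lack of improvement overnight points to capacity rather than slow binding.

These are the causes I'd consider, likeliest first:

1. There are too few reachable sites. Even where the fusion gets in, it may leave little room for GFP to follow. Try a finer grade for more surface, or a more porous one such as G-100, spinning gently because it is soft.

2. The fusion comes off during binding or washing and takes GFP with it. Its attachment is noncovalent, so long incubations in large volumes can make things worse. Bind for 30 to 60 minutes, keep washes brief, and leave out any free dextran or related sugars.

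3. Some of the nanobody is misfolded or obstructed by its partner. Try a longer flexible linker (though added bulk may lower density), the opposite domain order, or periplasmic expression to help its disulfide form.

4. GFP is binding but not eluting fully. If you use glycine, try repeated elutions at pH 2.2 to 2.5 and neutralise promptly.

To tell these apart, give 20 µl of each resin the same excess of GFP, and measure fluorescence in the unbound fraction and washes. Run those on a gel alongside the eluates and beads boiled before and after the experiment. Little fusion on the starting beads supports the first cause, fusion in the unbound fraction or washes the second, plenty of fusion with little capture the third (or crowding), and GFP left after elution the fourth. Compare ligand loadings in nmol per ml of settled resin, since milligrams flatter the heavier fusion.

For your next prep, simply use two to three times the bed volume. If you need a small bed or a concentrated eluate, go back to the NHS agarose.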